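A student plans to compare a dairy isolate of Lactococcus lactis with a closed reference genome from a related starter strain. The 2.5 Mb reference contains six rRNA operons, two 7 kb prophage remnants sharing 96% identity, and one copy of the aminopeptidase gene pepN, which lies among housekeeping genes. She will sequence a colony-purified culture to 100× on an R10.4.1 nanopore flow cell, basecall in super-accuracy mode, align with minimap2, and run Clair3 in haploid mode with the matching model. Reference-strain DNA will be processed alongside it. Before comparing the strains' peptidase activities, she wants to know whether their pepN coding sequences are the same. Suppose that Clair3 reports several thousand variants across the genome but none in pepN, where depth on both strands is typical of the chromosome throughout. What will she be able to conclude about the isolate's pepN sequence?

An absence of variant calls is informative only if the right reads reached the gene and the caller could have recognized a difference. The six rRNA operons and two similar prophage remnants might attract misplaced reads, but pepN is a single copy among housekeeping genes, so long reads should anchor there unambiguously. Normal depth throughout also rules out a missing or unsequenced gene, and argues against an extra copy collapsing onto it.

Could the DNA itself mislead the basecaller? Native bacterial DNA carries methyl groups that alter the pore current, and the isolate may methylate different motifs from the reference strain, so the control cannot reveal every such error. However, these errors tend to produce false or ambiguous differences, often on one strand. To hide a real substitution, they would have to make it resemble the reference despite about fifty reads from each direction. That is unlikely with this chemistry and a matching model. Long homopolymers are a similarly small residual risk.

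The reference DNA processed alongside raises another possibility, since sequencing it under the isolate's name would give a perfect match. The several thousand variants elsewhere exclude that swap and show that the caller was working. Colony purification, meanwhile, makes a mixture of strains improbable and haploid calling appropriate.

One kind of difference survives this reasoning. Clair3 calls substitutions and small indels, whereas dairy lactococci carry many insertion sequences around a kilobase long. If one had landed in pepN, every reference base could still be covered at normal depth, with the extra DNA recorded in the alignments as a long insertion or clipped read ends. This is unlikely for any particular gene, but it would probably abolish the enzyme's activity, and it takes only a minute to see in an alignment viewer.

She can therefore conclude with high confidence that pepN has no substitutions or small indels. Once she has seen that reads span the gene without a large insertion or shared breakpoint, she can report the coding sequence as identical to the reference and proceed to the assays, expecting any difference in activity to arise from something else, such as expression or other peptidases.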